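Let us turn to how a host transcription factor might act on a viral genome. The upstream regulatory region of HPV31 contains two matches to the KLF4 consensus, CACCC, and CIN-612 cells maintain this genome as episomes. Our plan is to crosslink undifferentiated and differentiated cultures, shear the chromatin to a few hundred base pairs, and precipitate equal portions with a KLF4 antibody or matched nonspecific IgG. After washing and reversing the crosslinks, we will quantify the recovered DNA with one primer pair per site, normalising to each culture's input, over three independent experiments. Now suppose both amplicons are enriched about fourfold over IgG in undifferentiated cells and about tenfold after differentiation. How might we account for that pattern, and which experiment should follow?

Let's first ask what changes when these cells differentiate. The viral genomes amplify, so we have more template to precipitate. But each culture has its own input and IgG control, and extra copies raise those too. Copy number alone therefore shouldn't turn fourfold into tenfold.

Could the KLF4 precipitation simply be collecting DNA indiscriminately? Matched IgG already accounts for sticking to beads and immunoglobulin. We would need this antibody to bring down four times that background, and then become another two and a half times stickier after differentiation. That is possible, but less likely than a transcription factor binding a regulatory region containing its motif. We can check cheaply by amplifying a KLF4-free host region and a distant viral segment from the same eluates.

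Now let's draw our fragments. They are a few hundred base pairs long, and the whole regulatory region is only about a kilobase. One occupied site could therefore enrich both amplicons if the sites are close, so we can assign binding to the region more confidently than to each motif.

Our best reading is that KLF4 associates with the regulatory region in undifferentiated cells and that association per genome rises, roughly two and a half times, on differentiation, perhaps because KLF4 becomes more abundant or binds better. Next we should mutate each CACCC site, singly and together, in the HPV31 genome, establish the genomes in keratinocytes and repeat the precipitation. After confirming that they remain episomal, we can measure amplification and late transcripts to learn whether binding matters.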